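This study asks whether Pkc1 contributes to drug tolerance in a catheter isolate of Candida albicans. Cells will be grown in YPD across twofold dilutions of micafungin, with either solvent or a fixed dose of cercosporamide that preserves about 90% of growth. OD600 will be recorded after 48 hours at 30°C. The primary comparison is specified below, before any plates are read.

The choice of inhibitor was reviewed against the partner drug. Cercosporamide can give false negatives when combined with terbinafine, against which it reportedly protects hypersensitive mutants, and that experiment calls for staurosporine. Our antifungal is micafungin, an established partner for cercosporamide. We will therefore retain the more selective inhibitor and apply the standard analysis.

Relative growth will be calculated as (well OD − blank)/(control OD − blank). The control for the solvent series will be solvent without micafungin, and the control for the inhibitor series will be cercosporamide without micafungin. Matching them in this way prevents the inhibitor's own slight effect on growth from being counted as sensitization.

The endpoint will be MIC80, defined as the lowest micafungin concentration with relative growth at or below 0.20. We will report both values and their fold difference. A reproducible decrease with cercosporamide will be read as support for a Pkc1 contribution to tolerance, with definitive attribution left to genetic work. The conclusion will apply to this isolate and drug in YPD.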